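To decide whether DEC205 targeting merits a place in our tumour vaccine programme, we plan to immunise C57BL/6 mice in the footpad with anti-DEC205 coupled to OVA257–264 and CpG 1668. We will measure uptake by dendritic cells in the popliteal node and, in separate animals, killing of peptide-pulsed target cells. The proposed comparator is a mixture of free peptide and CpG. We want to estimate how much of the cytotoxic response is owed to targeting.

The primary comparator will instead be an isotype antibody carrying the same peptide and CpG. Both cargoes bind dendritic cells themselves, so outperforming a free mixture would not show that DEC205 contributed. With these two cargoes attached, the isotype actually primes better than the targeted conjugate, for reasons that remain unresolved.

1. We will prepare targeted and isotype versions of three formats, matching the loading within each pair. These will be the original conjugate, a full-length ovalbumin genetic fusion given with soluble CpG, and that fusion with CpG attached. The fusions will use an antibody lacking Fc receptor binding. Fusion removes the peptide's binding and gives selective delivery in vivo, while attaching CpG reintroduces off-target binding.

2. We will stain CD8α+ and CD8α− splenic dendritic cells with each construct and with bare antibody, on ice at 30 nM.

3. To distinguish the routes, replicate samples will first spend 15 minutes with 100 µg/ml unlabelled anti-DEC205, 15 µM free unmodified peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Individual competitors inhibit CpG-bearing constructs incompletely or not at all, so an unchanged signal will not rule a route out.

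4. Node uptake will be reported by subset, but will not be used to eliminate candidates. The CpG-coupled fusion, for example, reaches both subsets whatever its antibody specificity, yet still primes better when targeted.

5. Mice will be randomised within each pair and given equal antigen and adjuvant doses. Percentage killing will be 100 × (1 − R/R0), where R is the ratio of pulsed to unpulsed targets in an immunised mouse and R0 is that ratio in naive mice.

6. The targeting effect will be mean killing with the targeted construct minus mean killing with its own isotype, reported with a confidence interval.

We will advance DEC205 targeting in those formats that outperform their cargo-matched isotype in the killing assay.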